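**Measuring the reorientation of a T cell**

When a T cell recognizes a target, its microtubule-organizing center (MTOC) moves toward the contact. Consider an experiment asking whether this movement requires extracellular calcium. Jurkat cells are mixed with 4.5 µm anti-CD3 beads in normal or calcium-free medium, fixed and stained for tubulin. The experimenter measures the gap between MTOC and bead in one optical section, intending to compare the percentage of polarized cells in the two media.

A small gap indicates movement toward a synapse only if the bead remains outside. Jurkat cells can engulf such beads efficiently, and geometry alone makes chance proximity several times likelier for an internal bead. Any effect of calcium on uptake could thus resemble an effect on polarization.

A planar stimulus removes this ambiguity. Glass receives 25 µg/ml anti-mouse IgG for one hour at 37°C, while cells receive 1 µg/ml mouse anti-CD3 for 20 minutes on ice. After 15 minutes on the glass at 37°C, cells are fixed and labeled with phalloidin and rabbit anti-tubulin. Random fields are sectioned optically every 0.2 µm, and all cells are scored, at least 70 per medium. Polarization requires an MTOC that is both central and at the glass in xz and yz views.

Engulfment does not exclude true polarization, and its effect on scores has not been quantified. Beads remain usable where membrane-labeled stacks show uptake to be rare. Primary T cells need the same check, with only confirmed external beads scored and glass substituted when uptake is frequent.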